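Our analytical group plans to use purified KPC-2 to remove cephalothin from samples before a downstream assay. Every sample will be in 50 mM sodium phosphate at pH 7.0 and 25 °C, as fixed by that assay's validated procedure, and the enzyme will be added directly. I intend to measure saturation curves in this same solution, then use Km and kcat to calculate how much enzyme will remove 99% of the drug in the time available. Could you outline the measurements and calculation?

Go ahead in your 50 mM phosphate, exactly as the samples will be prepared. You are predicting performance in that solution, so its constants are the ones you need.

Buffer choice becomes a problem when someone takes phosphate measurements as a general description of KPC-2. At pH 7, phosphate inhibits the enzyme competitively, with an apparent Ki of about 7 mM, and such characterization is better started in 10 mM HEPES with 150 mM NaCl. Your procedure fixes the buffer, however, so the inhibition will be present in every real sample. Cephalothin efficiency is about five times greater in the HEPES mixture, and using that figure would lead you to add too little enzyme.

1. Prepare substrate and enzyme dilutions in the sample buffer, matching its salt, pH and temperature.
2. Run a pilot curve to locate Km, then choose cephalothin concentrations on both sides of it, covering the levels expected in your samples.
3. Record replicate initial rates and subtract blanks without enzyme. Confirm that rate is proportional to the amount of enzyme.
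4. Fit v = kcat[E][S]/(Km + [S]). Apply no correction for phosphate, since its effect is already in the fitted values, whatever the molecular cause.
5. Calculate the enzyme concentration from the integrated rate equation, [E] = (Km ln(S0/St) + S0 − St)/(kcat × t). Here S0 is the highest starting concentration, St is the permitted remainder and t is the available time. For 99% removal, St is 0.01 × S0.
6. Follow one complete reaction at that enzyme level and measure the residual drug, because the equation assumes stable enzyme and negligible product inhibition.

Record the constants as apparent values for this recipe, and compare later enzyme lots under identical conditions. Keep the phosphate, and set the enzyme amount from those measurements.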